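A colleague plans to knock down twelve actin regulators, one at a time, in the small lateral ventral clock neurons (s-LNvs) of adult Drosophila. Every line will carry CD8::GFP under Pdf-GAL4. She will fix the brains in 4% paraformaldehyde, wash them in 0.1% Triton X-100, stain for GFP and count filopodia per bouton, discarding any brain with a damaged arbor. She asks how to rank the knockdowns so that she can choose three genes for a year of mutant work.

The ranking rests on filopodia counted after fixation and detergent staining. In these terminals, that preparation can show substantially fewer filopodia than an unfixed brain does. Discarding damaged brains gives no protection, because the arbor can look excellent while many of its finest protrusions are missing from the image. A gene could rank low simply because too few filopodia remained visible to reveal its effect.

She should keep CD8::GFP, since a cytoplasmic marker can miss filopodia even in living cells, and change the preparation. Each brain should be dissected unfixed, mounted in saline and imaged at once by its native fluorescence. A suitable saline contains, in mM, 103 NaCl, 3 KCl, 5 TES, 8 trehalose, 10 glucose, 26 NaHCO3, 1 NaH2PO4, 4 MgCl2 and 1.5 CaCl2, and is filtered before use. The reporter and the time from dissection to imaging must match across knockdowns and controls.

Before trusting the counts, she should image a set of terminals live, again after fixation alone, and again after detergent and staining. Unfixed brains should wait in saline for the same intervals, and all images should be scored blind. A drop confined to the stained stage would make detergent-free fixation worth considering for the screen. A rise in the saline controls would suggest that dissection is generating protrusions.

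Her report can safely say that fixed, immunolabelled terminals can show fewer filopodia, probably as a result of processing, and that she therefore counted them in fresh brains. Writing that Triton destroys filopodia would overreach, since the step at fault is uncertain and a protrusion might lose its label while remaining intact. Nor should she claim that each one existed in the undisturbed fly, as dissection or the reporter could add some.

She should run that pilot, then choose her three genes from the live counts.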